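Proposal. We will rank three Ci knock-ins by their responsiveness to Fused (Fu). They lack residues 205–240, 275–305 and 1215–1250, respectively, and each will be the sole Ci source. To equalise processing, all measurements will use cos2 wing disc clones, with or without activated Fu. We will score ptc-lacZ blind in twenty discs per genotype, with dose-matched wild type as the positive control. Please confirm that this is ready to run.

Review. The whole ranking rests on one modified background, validated with the unmodified protein. Such a control shows that the stimulus works. It cannot show that the background treats damaged versions of the protein in the same way, because they may need something that the background has taken away.

All three deletions remove reported Fu sites: S218, S286/T294 and S1230, in that order. Wild type will pass, while the variants are likely to look inert or inhibited. You could conclude that each region is indispensable for activation, and rank a strong responder last.

Fu stimulates intact Ci perfectly well without Cos2, but in those cells it generally leaves a variant lacking a site cluster unchanged or lowers its output. Even a hyperactive deletion that responds strongly with Cos2 can be inhibited. This comes from limited work with membrane-tethered Fu, and the reason is not known.

Please revise before starting. Base the ranking on smo clones that retain Cos2, taking activity with Fu minus activity without it. Run smo cos2 clones alongside, analyse them separately with two-sided tests, and stain full-length Ci to distinguish lower activity from lower abundance. Confirm with point mutants before attributing any deletion's behaviour to its lost sites.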